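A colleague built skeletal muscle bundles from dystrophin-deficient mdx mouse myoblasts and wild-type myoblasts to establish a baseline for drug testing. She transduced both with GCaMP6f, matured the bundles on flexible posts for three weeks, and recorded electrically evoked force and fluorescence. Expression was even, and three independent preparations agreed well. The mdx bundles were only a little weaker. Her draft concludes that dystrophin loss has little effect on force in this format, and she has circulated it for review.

Every bundle matured with a Ca²⁺-binding protein inside it, and Ca²⁺ overload contributes to damage in dystrophic muscle. GCaMP6f could therefore have partly treated the mdx bundles while weakening the wild type. Even expression cannot cancel opposite responses. In phospholamban-mutant heart tissue, this can conceal over half of a force deficit. That evidence is narrow and supplies no correction factor for skeletal muscle, where the bias could be absent or reversed.

The essential revision is to measure force without the sensor.

1. Split each preparation of each genotype into untransduced, empty-vector and sensor arms, starting with eight bundles apiece. Match viral doses and repeat across independent preparations.
2. Record post deflection at identical age, stimulation and external Ca²⁺. Calculate R = mean mdx force / mean wild-type force for each arm. Use the untransduced 1 − R as the disease deficit.
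3. Compare empty-vector and untransduced bundles to detect transduction effects. Then calculate I = R(sensor) / R(empty vector). Obtain its confidence interval from the genotype-by-vector interaction on log force, accounting for preparation. An I above one indicates masking. Pool arms only if the interval rules out meaningful distortion.
4. Examine absolute forces to learn whether mdx bundles improved, wild-type bundles declined, or both.
5. Regard the GCaMP transients as coming from potentially rescued muscle. Cross-check sensor-free cells briefly loaded with Fura-2, which also buffers but avoids prolonged exposure. Include time to 80% decay, since amplitude and decay constant can miss a slow tail.
6. If rescue appears, try an unrelated buffer such as parvalbumin and verify its localization, because nuclear protein may do little for force. Assess stress through phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts. Improvement would support a buffering explanation without proving the mechanism.

Until then, the draft should say that the small deficit applies to sensor-expressing bundles and may considerably understate the effect of dystrophin loss.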